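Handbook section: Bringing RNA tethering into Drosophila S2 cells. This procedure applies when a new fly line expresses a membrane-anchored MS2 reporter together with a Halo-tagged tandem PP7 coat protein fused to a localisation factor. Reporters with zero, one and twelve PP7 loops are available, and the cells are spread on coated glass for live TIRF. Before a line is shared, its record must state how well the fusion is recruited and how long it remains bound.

Measure dwell with sub-second frames, and score recruitment in separate movies. In human cells, this coat protein exchanges within seconds despite nanomolar affinity. Fly cells and fusions may differ, so run a pilot.

1. Label one-loop cells with about 1 nM Halo ligand. Twelve loops can hide departures behind overlapping visits.
2. Take 100 ms exposures every 0.3 s, then adjust to a tenth of the mean dwell or less. Slow imaging misses visits.
3. Fit on times, accounting for the detection limit and truncated tracks. Minimise gap bridging, because a returning spot is usually another molecule.
4. Vary laser power and try a tenfold weaker loop. If only the mutation appreciably shortens visits, read loss from visible RNA as dissociation.
5. For recruitment, use about 100 nM ligand and image every 2 s for 5 min (protein 500 ms, RNA 300 ms). The long exposures blur free protein.
6. Count mRNAs with any colocalisation of at least 8 s, in cells with more than 15 mRNAs, against the zero-loop control. Requiring continuous signal rejects functional reporters.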